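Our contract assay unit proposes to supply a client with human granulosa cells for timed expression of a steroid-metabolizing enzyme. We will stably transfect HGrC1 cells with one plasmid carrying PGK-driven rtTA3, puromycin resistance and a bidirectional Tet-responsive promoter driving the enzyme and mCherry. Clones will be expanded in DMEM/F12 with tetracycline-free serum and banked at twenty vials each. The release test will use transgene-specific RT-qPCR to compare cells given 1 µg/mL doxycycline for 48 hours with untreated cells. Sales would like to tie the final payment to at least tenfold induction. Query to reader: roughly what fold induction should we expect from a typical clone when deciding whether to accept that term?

In an ordinary host, rtTA3 with a Tet-responsive promoter could give tens to hundreds of fold induction. Leak from the nearby PGK promoter or the integration site would lower that, but screening clones usually copes. Tetracycline-free serum removes accidental induction, transgene-specific primers exclude the endogenous enzyme, and 48 hours at 1 µg/mL is ample. All of this assumes that nothing activates the promoter in untreated cells.

That depends on what the cells carried before your plasmid arrived. HGrC1 is an engineered line, immortalized with lentiviral genes including telomerase, mutant CDK4, cyclin D1 and dominant-negative p53. My understanding is that its construction included a Tet-Off transactivator to drive some of these. That protein binds the same operators as rtTA3, but does so when doxycycline is absent.

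Following both samples through, the untreated cells would have the resident transactivator driving your enzyme and mCherry throughout expansion and banking. In treated cells, doxycycline would release it and recruit rtTA3 instead. The release test would therefore compare two active states, and the ratio would mainly reflect the relative strengths of the activators. It could even fall below one. Tetracycline-free serum would keep the baseline fully on, and mCherry, sharing the promoter, would simply look leaky too.

Doxycycline could also turn down the immortalizing genes, so the treated cells might differ in growth state, undermining the client's timed experiment. Picking more clones is unlikely to solve this, because cells that rely on the resident activator to proliferate are selected to keep it.

Expect roughly onefold induction, plausibly up to about threefold, and decline the tenfold payment term. The risk is that resident Tet-Off activity keeps your construct on without doxycycline. I am fairly confident, though this rests on my understanding of the line's construction and has not been measured in your stock.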